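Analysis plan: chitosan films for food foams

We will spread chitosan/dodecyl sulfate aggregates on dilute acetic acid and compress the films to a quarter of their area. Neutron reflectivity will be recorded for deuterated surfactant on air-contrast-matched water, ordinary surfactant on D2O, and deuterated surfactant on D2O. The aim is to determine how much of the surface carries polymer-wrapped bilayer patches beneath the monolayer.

Each contrast will be simulated from zero patch coverage upward, because isotopic substitution may change assembly. Even when two contrasts agree on substantial coverage, deuterated surfactant on D2O can show none.

We will share chain, headgroup and bound-polymer parameters and all thicknesses. Volume fractions of the bilayer and its underlying polymer will vary by contrast, with both allowed to reach zero. We will retain this separation only if it clearly outperforms a fully shared fit, since the effect is not established for chitosan. Zero will be reported as "no extended structures resolved."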